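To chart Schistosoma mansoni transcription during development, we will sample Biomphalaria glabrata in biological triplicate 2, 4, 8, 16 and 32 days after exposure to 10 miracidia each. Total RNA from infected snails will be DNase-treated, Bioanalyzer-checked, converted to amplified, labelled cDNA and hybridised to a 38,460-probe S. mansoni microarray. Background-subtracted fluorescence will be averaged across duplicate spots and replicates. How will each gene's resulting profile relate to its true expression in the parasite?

The obvious reading is that a rising spot marks a gene being switched on as the parasite develops, and a falling spot marks one being switched off. That requires the fluorescence to come from parasite transcripts, and the parasite to contribute a comparable share of each sample.

Could snail cDNA be supplying some of the signal? Most snail sequences are too divergent to bind these probes well, so with similar amounts of host and parasite RNA this would be minor. At days 2 and 4, however, each snail holds at most ten tiny sporocysts, and host RNA will be in excess by very roughly a thousandfold or more. Even weak binding by abundant, conserved or repetitive snail sequences can then exceed the real signal. Subtracting local background will not remove this, and neither will averaging, because it recurs in every replicate.

The changing proportions also distort perfectly specific probes. As daughter sporocysts multiply and produce cercariae, the parasite grows to occupy much of the digestive gland. A gene expressed at a constant level per parasite cell will therefore appear strongly induced, and even one that is downregulated may appear to rise. A cross-hybridising probe may look flat and suggest early expression where there is none.

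We should therefore hybridise uninfected snails of matching ages and exclude probes that respond to them. We should also confirm infection and estimate parasite RNA content by parasite-specific RT-qPCR, then normalise to several stable parasite transcripts. Normalisation cannot recover undetectable signals, so early stages may need dissected, parasite-enriched tissue.

As planned, the profiles will not track true expression per parasite cell. Most will mainly chart parasite growth, with a probe-dependent snail signal that matters most at the earliest times.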